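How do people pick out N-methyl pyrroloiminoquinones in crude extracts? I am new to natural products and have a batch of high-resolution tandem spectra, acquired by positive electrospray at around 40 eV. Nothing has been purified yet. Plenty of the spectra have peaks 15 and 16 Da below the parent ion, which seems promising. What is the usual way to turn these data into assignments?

Best answer: Those peaks will mislead you, because even family members lacking a methyl can lose •CH₃ and CH₄, seemingly when their shared core rearranges.

Work out each compound's class and compare it with that class's unmethylated parent. Call it "putative N-methyl" only if its formula and core-containing fragments all gain CH₂ (14.0157 Da), or an N-methyl reference spectrum matches. Watch for O-methyl, S-methyl and side-chain carbons. With methyl loss alone, make no assignment. The approach remains unvalidated, so try it on methylated and methyl-free standards first.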